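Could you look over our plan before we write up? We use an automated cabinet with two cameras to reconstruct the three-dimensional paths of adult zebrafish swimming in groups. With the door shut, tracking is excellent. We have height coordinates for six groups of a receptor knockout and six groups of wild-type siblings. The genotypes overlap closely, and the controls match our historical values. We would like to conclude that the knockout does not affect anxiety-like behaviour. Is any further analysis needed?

You need recordings outside the cabinet first. A mutant that overreacts to exposure may hug the bottom in an open room yet swim normally behind a closed door. Your historical controls cannot settle this, since wild types may hold the same depth in either place.

Move the tank and cameras to a table in the centre of the room, leaving the fish a wide view. White panels inside the cabinet are not a proven substitute. Keep the water depth and, if possible, the brightness unchanged.

Alternate table and cabinet sessions with fresh groups of ten, allowing five minutes to settle and ten to record. Convert heights into each group's occupancy of the top, middle and bottom thirds. Keep the top score, because some mutants gather there only when enclosed.

With groups as replicates, fit genotype, setting and their interaction. The interaction estimates how much the cabinet changes the genotype difference. Claim no effect only if the intervals exclude a meaningful difference in both places. The evidence for masking is limited to one gene family, so this is how you find out for yours.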